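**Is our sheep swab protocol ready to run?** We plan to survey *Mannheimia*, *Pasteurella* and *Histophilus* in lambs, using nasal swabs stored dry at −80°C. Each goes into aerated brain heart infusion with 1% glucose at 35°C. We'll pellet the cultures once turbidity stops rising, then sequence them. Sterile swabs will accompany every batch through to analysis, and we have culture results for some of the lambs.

**Best answer:** Most people would ask about contamination during enrichment, but your sterile swabs already check for that.

My concern is that a signal from the whole population decides when you score each member. Totals follow the majority, so a minority that starts late can be written off while it is still gaining. Neurophysiologists meet this when they give thick, cool spinal slices the brief drug exposure that suits thin, warm ones. Sensitive neurons look resistant, probably in part because the drug is still seeping in.

Your turbidity plateau could be that brief exposure, with *Histophilus* yet to respond fully. If so, you would count carrier lambs as negative.

For sheep this is only a suspicion. In dry-frozen cattle swabs, however, *H. somni* can increase in this broth despite its reputed need for CO₂ and supplements. On limited evidence it peaks around 14 hours, whereas *M. haemolytica* plateaus at 8 and total 16S at 10. So run a pilot first, with culture-positive and culture-negative swabs in 14 mL each. Remove 1 mL at zero, then two-hourly from 8 to at least 16 hours. Run qPCR for each species, keeping positives and negatives apart on the plots, and adopt the hour when your targets are jointly highest in the positives.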